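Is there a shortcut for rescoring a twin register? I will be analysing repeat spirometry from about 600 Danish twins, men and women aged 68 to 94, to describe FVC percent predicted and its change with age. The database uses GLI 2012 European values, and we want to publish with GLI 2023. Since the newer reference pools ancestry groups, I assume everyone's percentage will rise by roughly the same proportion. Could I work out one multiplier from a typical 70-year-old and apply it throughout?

No, because the multiplier changes with age and drops below one in your oldest twins. At average height, GLI 2023 predicted FVC is above all four GLI 2012 groups after about 78 in women and 91 in men. Taller people cross earlier. Beyond that point, switching lowers percent predicted, including for Europeans. Pooling allows this because GLI 2023 is a refitted regression, which need not stay within the range of the group predictions.

Your slopes will change too. Across ages 65 to 95, predicted relative annual decline is about a quarter to a third slower under GLI 2023, so the same measured loss looks worse against it.

Here is the procedure.

1. For every visit, calculate predicted FVC from age, sex and height under GLI 2023 and all four GLI 2012 groups. Calculate directly for very short or tall twins too, since the pattern above is established for the middle half of heights.
2. Check your code with a 163 cm woman. Her GLI 2023 curve should rise above the 2012 European curve near 78. If it does not, correct the implementation.
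3. Plot predicted litres against age for each sex across your heights. Also plot annual change as 100 × (next year's prediction − this year's prediction) / this year's prediction.
4. Convert visit by visit, using new percent predicted = old percent predicted × old prediction / new prediction.
5. Repeat the analysis with GLI 2012 Other, the average of the four group predictions. It requires no ancestry assignment, keeps the 2012 trajectory and stays within the group range. Those properties do not show it to be more accurate, and using it alone departs from the ATS/ERS recommendation.

Drop the single multiplier, and publish the twins' levels and slopes under GLI 2023 and GLI 2012 Other in adjacent columns.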